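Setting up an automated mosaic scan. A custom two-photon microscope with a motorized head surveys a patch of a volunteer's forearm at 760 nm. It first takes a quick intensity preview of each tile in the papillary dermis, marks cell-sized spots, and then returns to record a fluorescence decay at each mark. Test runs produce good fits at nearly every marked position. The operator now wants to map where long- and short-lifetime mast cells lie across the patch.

The usual approach is to keep the preview fast and spend the time on the marked spots, but this lets brightness decide which cells are ever measured. In living dermis, short-lifetime mast cells outshine long-lifetime ones by about 2.5 to 3 times, although unsensitized cultures show the opposite order. Good fits at every mark say nothing about cells the preview skipped. Both passes must be set for the dim group.

1. Turn off automatic marking and record full lifetime images of several tiles near capillary loops, about 80–120 µm deep.
2. Find granular cells about 10 µm across by eye. Include faint, round cells in gaps in the collagen second-harmonic signal. Use morphology as well as decay, since dendritic cells and some macrophages have similar lifetimes.
3. Fit two exponentials and compute τm = (a1τ1 + a2τ2)/(a1 + a2) from the amplitudes and lifetimes. Begin with groups above 1,000 ps and below 800 ps, then adjust to your distribution. Watch for elastin near 1,600 ps.
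4. Compare the groups at matched depths and at your working power. The expected ratio has not been established across instruments, and photons/mW changes with power because signal scales with power squared.
5. Holding power at a safe level, calculate each pass's exposure as pilot time × required photons / pilot photons, using binned counts from long-lifetime cells. The preview needs enough photons to distinguish them from background, and the return visit needs enough to fit them. Expect nearly triple the time that bright cells need.
6. Lower the marking threshold until it captures the faint cells you found by eye. If time is short, cover fewer tiles.
7. Repeat some tiles with a slower preview and a still lower threshold. If the long-lifetime fraction grows, adopt those settings and check again.

Label the map by lifetime group, since these groups are not proven activation states in tissue.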